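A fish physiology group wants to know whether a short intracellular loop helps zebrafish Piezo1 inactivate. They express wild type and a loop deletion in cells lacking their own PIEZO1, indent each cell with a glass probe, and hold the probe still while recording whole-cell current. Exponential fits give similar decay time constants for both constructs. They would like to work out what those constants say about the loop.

Start from what produces the trace. At fixed voltage, current follows the number of open channels, which falls through inactivation and through deactivation, meaning closure as the stimulus fades. A stationary probe fixes displacement, but the cell relaxes, losing perhaps two thirds of the force over tens of milliseconds.

Treating these as independent exits gives, roughly, 1/τ = inactivation rate + relaxation-driven closing rate. If the second term dominates, even a severe inactivation defect barely changes τ, however many cells are recorded.

The apparently normal deletion therefore needs a sustained stimulus. Use cell-attached pressure clamp at −60 mV in a high-potassium bath. Confirm that the fish channel responds to stretch, apply 500 ms suction steps, and average peak divided by end current over three near-saturating pressures.

Because patches also adapt, divide a −60 mmHg test peak immediately after 500 ms at −20 mmHg by a rested test peak. Call inactivation normal only if both ratios match wild type.

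Deactivation's role is inferred, and laboratories' results are mixed, so check by comparing both stimuli on your constructs.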